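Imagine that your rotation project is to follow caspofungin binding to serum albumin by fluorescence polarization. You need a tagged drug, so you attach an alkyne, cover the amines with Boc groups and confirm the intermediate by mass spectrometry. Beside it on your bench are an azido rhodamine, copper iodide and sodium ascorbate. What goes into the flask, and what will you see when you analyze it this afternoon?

Every molecule in your product peak arises from a copper ion completing a cycle and moving on. Now, caspofungin binds metals. You covered its amines, but look at all those hydroxyls and amides. They can probably still detain the scarce copper, so your afternoon trace may show no product whatsoever.

So fetch a ligand before you begin. Mix 2,2′-bipyridine with the copper iodide, taking 0.2 equivalents of each as an educated guess. Add that, with 0.4 equivalents of ascorbate, to your 8 mM peptide and a twofold excess of azide in DMF under argon. Give it two hours at room temperature and take an LC-MS sample. You want a colored peptide weighing as much as both partners together. If it is forming slowly, go to 60°C. Purification and deprotection wait until you have seen it.

Keep some skepticism, because laboratories disagree about how readily such couplings fail, and bipyridine may also work by stabilizing copper(I). Set up a small ligand-free vial alongside, and find out whether it matters for you.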